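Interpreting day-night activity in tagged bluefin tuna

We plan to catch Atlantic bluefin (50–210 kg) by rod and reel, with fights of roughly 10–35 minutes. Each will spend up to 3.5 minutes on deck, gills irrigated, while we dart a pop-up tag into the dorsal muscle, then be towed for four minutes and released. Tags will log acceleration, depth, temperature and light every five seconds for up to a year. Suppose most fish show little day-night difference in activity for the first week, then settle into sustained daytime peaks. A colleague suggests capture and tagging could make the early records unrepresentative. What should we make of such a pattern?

The pattern could reflect either a natural change in behavior or recovery from capture. A fight of 10–35 minutes causes acidosis and depletes muscle glycogen, and deck handling and the dart wound add to the stress. Irrigation and towing help, but although blood chemistry largely recovers within hours to a day, feeding and diving can remain altered for days. Suppressed daytime foraging, or sustained swimming around the clock, would be enough to flatten the rhythm for a week.

Movement into different habitat, or a change in moonlight or prey, could also alter activity. These explanations would be persuasive if transitions followed date or location, but they poorly explain most fish changing at a similar interval after release. Early wobble of the tag could add noise, although it would not explain accompanying changes in diving.

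The colleague is most likely right: the first week represents post-release disturbance, and the sustained daytime peaks better represent normal behavior. Records should be aligned by both time since release and calendar date, with depth and temperature used to check for habitat shifts. Each fish's recovery period should be estimated and analyzed separately, and the baseline rhythm checked for stability after excluding one, two and three weeks.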